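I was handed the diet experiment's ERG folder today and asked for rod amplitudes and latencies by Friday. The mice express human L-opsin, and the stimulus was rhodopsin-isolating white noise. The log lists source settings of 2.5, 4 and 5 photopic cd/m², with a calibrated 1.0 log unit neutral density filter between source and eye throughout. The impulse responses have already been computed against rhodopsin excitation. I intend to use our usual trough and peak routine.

Those settings make me pause. At about 2.5 to 10 cd/m², this strain can give an inverted, nearly full-sized cone-like response that I would have to report separately. But the filter passes one tenth, so the eyes received 0.25 to 0.5 cd/m², where ordinary rod waveforms are expected.

I will run the routine on everything, measuring N1 from the first 6 ms of baseline, P1 from N1, and latencies from zero lag. Since reports vary among labs, I will glance at the markers to confirm they land near 32 and 60 ms.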